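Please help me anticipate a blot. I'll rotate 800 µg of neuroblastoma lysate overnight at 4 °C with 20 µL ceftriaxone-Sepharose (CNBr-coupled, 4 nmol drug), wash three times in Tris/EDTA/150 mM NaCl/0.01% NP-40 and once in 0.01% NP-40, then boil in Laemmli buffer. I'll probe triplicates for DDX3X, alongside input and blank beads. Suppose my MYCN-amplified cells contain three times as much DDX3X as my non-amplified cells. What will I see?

Let's first check whether the beads could saturate and flatten the difference. If DDX3X is roughly 0.01 to 0.1% of the lysate, we have about 1 to 10 pmol against 4,000 pmol of drug. Even if only a few percent of that drug is accessible, it remains in excess, so we should capture about the same fraction from each lysate.

We should also ask whether DDX3X could simply stick to the support, since it binds RNA and these washes are mild. That would matter if the blank signal approached the drug-bead signal, and your blank beads test this directly. Blocked Sepharose will probably retain only a modest background. The blanks don't reproduce the drug's charge, however, so competition with free ceftriaxone would strengthen a claim of specific binding.

Assuming DDX3X binds the coupled drug well enough to survive washing, we expect a band near 73 kDa that is roughly three times stronger from the MYCN-amplified cells, in both input and pulldown, with little in the blank lanes. On an unsaturated exposure, the background-subtracted pulldown-to-input ratio should be similar for both. The stronger band would therefore reflect more DDX3X, without implying tighter binding in the amplified cells.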